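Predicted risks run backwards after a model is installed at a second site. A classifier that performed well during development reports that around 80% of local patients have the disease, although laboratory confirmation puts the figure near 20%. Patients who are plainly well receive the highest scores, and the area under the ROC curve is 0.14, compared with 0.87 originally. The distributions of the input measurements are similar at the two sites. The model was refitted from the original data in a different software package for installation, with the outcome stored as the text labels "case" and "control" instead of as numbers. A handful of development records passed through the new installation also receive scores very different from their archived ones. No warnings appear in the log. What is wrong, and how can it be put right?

The outcome coding has almost certainly flipped, so the model is reporting the probability of being a control. Many packages sort text labels alphabetically and model the second, here "control", without warning. That explains both the 80% and the AUC, which becomes 0.86 when reversed.

To confirm, add the new and archived scores for those development records. Each pair should sum to about 1.

Refit with case explicitly coded as 1 and control as 0, or select the "case" probability column by name. If the pairs do not sum to about 1, also compare predictor coding, column order and fitting defaults between packages.

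Withhold the scores until the archived results are reproduced, and review any patient decisions already based on them. Keep those records as a test for future installations.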